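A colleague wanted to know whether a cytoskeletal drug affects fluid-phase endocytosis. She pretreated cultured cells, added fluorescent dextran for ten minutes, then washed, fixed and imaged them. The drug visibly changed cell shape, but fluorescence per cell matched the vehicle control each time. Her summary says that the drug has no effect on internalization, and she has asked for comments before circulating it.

Repeat the experiment with a pulse of about one minute, using 1–2 mg/mL dextran and individually timed dishes. Only a pulse that ends before much dye has left can be read as entry. Some cells return a large share of their internalized fluid within five minutes, and drugs such as Latrunculin A hinder that return too. Cells taking in half as much can then catch up with controls by keeping more.

She should also measure exit directly. This means loading untreated cells for about two hours, washing, and following the fraction retained in drug or vehicle, especially during the first five minutes. If the initial fractional loss per minute is k, the entry pulse should stay below 0.2/k. With FITC, she should apply 30 mM ammonium chloride after fixation to remove acid quenching.

Adding 3-, 5- and 10-minute pulses at equal total drug exposure will reveal whether an early deficit fades. Cell lines and drugs differ, so masking is only a possibility here. For now, her summary can claim unchanged net accumulation.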